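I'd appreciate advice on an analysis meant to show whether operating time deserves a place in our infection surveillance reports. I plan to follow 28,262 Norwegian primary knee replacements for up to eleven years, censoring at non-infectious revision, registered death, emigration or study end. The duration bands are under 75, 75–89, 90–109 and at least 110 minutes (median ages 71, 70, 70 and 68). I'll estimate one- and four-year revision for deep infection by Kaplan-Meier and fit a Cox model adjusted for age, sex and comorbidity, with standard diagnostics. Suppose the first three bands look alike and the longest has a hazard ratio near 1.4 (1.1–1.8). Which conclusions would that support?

Censoring at death does something besides ending follow-up: it makes Kaplan-Meier estimate risk as though those patients could still be revised. The longest band is younger and may lose fewer people, so the overstatement could differ between bands. But if roughly 10% die within four years, and most infection revisions occur early, the inflation is only a few percent of the estimate, such as 1.00% against 0.97%. A two- or three-year age gap changes only a fraction of that. Your Cox model also compares rates among those still alive and adjusts for age, so mortality is not a credible source of a ratio of 1.4. Censoring at non-infectious revision can hide some unrecognised infections, but these would need to be concentrated in the shorter bands to explain the result.

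Banding by duration also sorts patients by surgical difficulty. Obesity, previous fracture surgery and intraoperative problems can each lengthen an operation and raise infection risk, and your adjustment captures them incompletely. They could explain a fair share of the excess, which matters for causation but leaves duration useful as a marker. The open-ended top band also pools slightly long with very long operations, so it cannot locate a threshold.

The result would support including operating time in surveillance, with at least 110 minutes as a practical flag. Those operations carry about a 40% higher adjusted rate of revision for deep infection than the shortest, compatible with 10% to 80%, with no evident gradient below that. Report the one- and four-year risks alongside, since the absolute excess is probably a fraction of a percentage point. It would not show that faster surgery prevents infection.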